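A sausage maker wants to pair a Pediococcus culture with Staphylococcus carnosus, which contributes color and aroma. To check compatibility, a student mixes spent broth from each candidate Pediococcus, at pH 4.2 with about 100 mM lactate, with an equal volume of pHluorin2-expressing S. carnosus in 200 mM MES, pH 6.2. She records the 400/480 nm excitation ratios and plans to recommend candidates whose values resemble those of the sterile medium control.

These ratios arise from two excitation peaks whose relative heights follow cytoplasmic pH, which falls when membranes leak in mildly acidic buffer.

Question 1. Does a normal ratio show that her cells are intact?

Answer. It does not. Sour broth rich in lactate can weaken fluorescence and abolish both peaks, even with this much MES. The resulting ratio could clear a harmful partner or condemn a harmless one.

Question 2. How should she repeat the test?

Answer. She should first adjust each broth to pH 6.2 with NaOH, then incubate it 1:1 with cells for 30 minutes. She should read 520 nm emission after excitation at 400, 440 and 480 nm, including medium and fully permeabilized controls. Because peak loss is not established for S. carnosus, she should also compare full spectra with and without adjustment.

Question 3. Which wells can she interpret?

Answer. She can use those where a = (F400 − 2×F440 + F480)/3200 is positive, indicating that the trough survives. Apparent negatives must pass too. Any failing well needs a pH measurement and another test.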